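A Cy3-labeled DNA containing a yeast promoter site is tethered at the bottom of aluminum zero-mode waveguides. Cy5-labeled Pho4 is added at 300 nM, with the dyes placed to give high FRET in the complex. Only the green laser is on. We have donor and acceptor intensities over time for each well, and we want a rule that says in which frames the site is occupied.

Start from what each channel collects. Let f be the fraction of a frame spent bound, D0 the unbound donor intensity, Δ the donor loss on binding, and a the acceptor gain. Protein also sticks to the waveguide, adding a wandering acceptor signal S even under donor-only excitation. After background and bleed-through correction,

D = D0 − fΔ and A = S + fa.

An empty site therefore has an apparent efficiency of A/(A + D) = S/(S + D0). Because aluminum quenches Cy5, real complexes may read only 0.5–0.6, so S near 0.4 × D0 crosses the midpoint cutoff. Subtracting a constant cannot cancel a term that wanders.

The donor equation, however, contains no S. Weighting the acceptor by the squared donor change gives

**M = A × (D − D0)² = (S + fa)f²Δ².**

At f = 0, M vanishes apart from noise, whatever has stuck. At f = 1, it equals (S + a)Δ². The procedure follows from this.

1. A dark donor gives M = S × D0², which mimics binding. Exclude blinks and bleaching, where the donor falls past its bound level to background.
2. Cancellation needs the right D0, and illumination differs between wells. Take the median of each trace's upper donor plateau, then calculate M for every frame.
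3. M scales with brightness cubed, so give each trace its own threshold and call frames above it bound.
4. At f = ½, M is one eighth of its bound level if S is zero, approaching one quarter if S dominates. Start the threshold there, provided it clears baseline noise.

A small Δ or unstable D0 defeats the argument, and M gives no distances. Error rates have not been measured, so confirm that events have opposing steps at both ends and essentially disappear with a nonbinding site and 300 nM labeled Pho4.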